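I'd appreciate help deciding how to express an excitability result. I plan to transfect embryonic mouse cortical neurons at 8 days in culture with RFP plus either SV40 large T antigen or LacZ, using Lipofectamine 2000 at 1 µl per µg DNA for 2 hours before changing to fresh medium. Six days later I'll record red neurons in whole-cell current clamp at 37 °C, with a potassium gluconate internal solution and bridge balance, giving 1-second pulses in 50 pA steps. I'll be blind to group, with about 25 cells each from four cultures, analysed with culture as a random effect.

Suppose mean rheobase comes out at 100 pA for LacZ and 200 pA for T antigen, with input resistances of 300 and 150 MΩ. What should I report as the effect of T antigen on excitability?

I notice first that rheobase and input resistance change reciprocally. Multiplying 100 pA by 300 MΩ gives 30 mV, as does 200 pA by 150 MΩ. That is only a rough calculation, since membranes are not linear up to threshold, but it suggests both groups need a similar depolarisation to fire, with T antigen cells needing more current to get there.

Could lipid damage have produced this? Both groups get the same brief exposure and six days to recover, and 300 MΩ with a 100 pA rheobase is reasonable for healthy cultured neurons. To explain the difference, transfection would have to add about 3 nS of lasting leak in just one group. I see no reason for the reagent to do that, and any deterioration caused by T antigen belongs to its effect.

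I also wonder about the 50 pA steps, which are coarse at these values. They overestimate rheobase by roughly 25 pA on average in each group, so the underlying means might be nearer 75 and 175 pA. That makes the fold change approximate but leaves the absolute difference intact.

I would report that T antigen reduced excitability to injected current in neurons surviving at six days, raising rheobase by 100 pA (about twofold) and halving input resistance, with confidence intervals from the mixed model. I would add that the lower resistance is sufficient to account for the shift, without invoking impaired spike generation. Resting potential, voltage threshold and capacitance from the same recordings would help distinguish larger cells from leakier membranes.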